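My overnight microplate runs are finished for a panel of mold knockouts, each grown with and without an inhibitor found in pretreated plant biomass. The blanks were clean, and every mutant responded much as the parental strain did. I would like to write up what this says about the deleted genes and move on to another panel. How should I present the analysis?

Writing that these genes are dispensable for tolerance could be wrong. Your curves cover early submerged growth, and a knockout that passes there can struggle on inhibitor-containing agar. Finish the comparison first.

Titrate the parent in each format, then test the entire panel in both at zero, moderate and strong doses. Hold the carbon source and inoculum constant, and use three independent replicates with the parent alongside.

On agar, track radius over several days, waiting out any stall. Log when growth starts and how fast it then proceeds. Work out the fraction of its untreated speed that each knockout retains, and divide by the parent's fraction. Results below one point to sensitivity. In wells, report added lag and endpoint inhibition as distinct measures.

Pursue any consistent defect exceeding parental variation, counting early germination and complementing in the assay that found it.

This mismatch has little documentation beyond a few Neurospora deletions with furfural, so your panel may really be unaffected. Until the agar results arrive, limit your claim to early liquid growth at the dose tested.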